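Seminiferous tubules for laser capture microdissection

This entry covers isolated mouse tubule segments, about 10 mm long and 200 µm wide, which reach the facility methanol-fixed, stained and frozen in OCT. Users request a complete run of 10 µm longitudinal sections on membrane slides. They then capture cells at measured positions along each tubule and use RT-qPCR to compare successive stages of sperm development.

These segments are fifty times longer than they are wide. A hidden tilt of just 1° offsets the ends by 175 µm, reducing twenty full-length sections to about two, however well the block face is aligned. Remount them as follows.

1. Section a blank OCT layer on the chuck until the flat area exceeds the tubule's length, because this surface defines the cutting plane.
2. Lock the head and mark the chuck's rotation, since moving either loses that plane.
3. Excavate the tubule cold and clear away its old OCT, because remnants prop it up.
4. Lay it in contact with the layer throughout, so that it shares the plane. Soften any arch minimally to protect RNA.
5. Add a little chilled OCT and freeze immediately, so that the layer does not melt.
6. Retract, reseat at the mark and equilibrate, to avoid a thick first cut.
7. Save sections from the first trace, because there are so few.

Support for RNA safety is slight and comes from other fixed tissue, so first compare RNA integrity in remounted and untouched spares.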